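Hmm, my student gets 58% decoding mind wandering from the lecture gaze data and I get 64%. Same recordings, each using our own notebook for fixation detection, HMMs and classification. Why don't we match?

Most likely your notebooks differ in how they evaluate the classifier or detect fixations, though six points could also be random variation from the folds or HMM initialisation.

1. Compare labels, exclusions, scoring metric and folds. Splitting by time window instead of participant, or fitting HMMs before splitting, can inflate scores, and plain accuracy can differ substantially from balanced accuracy. With shuffled labels, balanced accuracy should average near 50%.
2. Rerun each with 20 seeds for the folds and HMMs. If both span 58 to 64%, there's little to explain.
3. If the gap persists, fix identical folds and seeds and swap fixation files, then HMM features. The swap that consistently moves the score locates the difference.

Agree on one pipeline on methodological grounds, holding out whole participants and reporting balanced accuracy and a permutation p-value for every seed, since a weak effect can lose significance on refitting. The 58% may be the right number.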